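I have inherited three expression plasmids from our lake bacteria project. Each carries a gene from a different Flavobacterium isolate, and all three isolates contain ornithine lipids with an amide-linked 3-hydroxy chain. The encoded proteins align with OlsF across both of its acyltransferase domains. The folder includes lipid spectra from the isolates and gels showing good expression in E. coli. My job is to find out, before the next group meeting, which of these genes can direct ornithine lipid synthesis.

A lipid profile from living E. coli shows only what an enzyme can make from the substrates available in that host. So I should ask where my enzymes get their acyl chains.

If they were GH3-like adenylating proteins, they would need free fatty acid. Such an enzyme can be active yet leave no trace in cells, perhaps because that pool is small. I would then start with lysate supplemented with ATP, magnesium, ornithine and fatty acid in detergent, trying a non-hydroxylated acid as well as the hydroxy one.

These three match OlsF in both domains, though. OlsF draws on acyl-ACP, which the host's own fatty acid synthesis provides, so I have no reason to set up lysate reactions.

I will grow and induce the three strains alongside an empty-vector strain, harvest equal amounts of cells and make Bligh–Dyer extracts for LC-MS. Since OlsF performs both acylations, I will search for mature ornithine lipid, allowing for E. coli's chain lengths. I will count a gene as positive if its products give ornithine fragments and are missing from the control.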